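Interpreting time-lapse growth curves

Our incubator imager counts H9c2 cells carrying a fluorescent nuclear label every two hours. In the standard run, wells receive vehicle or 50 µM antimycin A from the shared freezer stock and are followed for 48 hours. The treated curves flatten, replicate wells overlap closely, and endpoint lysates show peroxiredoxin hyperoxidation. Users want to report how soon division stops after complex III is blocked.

Each curve records the response to everything in one fermentation-derived stock. Overlapping wells and oxidized peroxiredoxin can accompany an arrest that other lots would barely produce.

1. Image three lots, from at least two suppliers, beside vehicle in every run, because nobody knows how often lots disagree.
2. Measure oxygen consumption in parallel, early and late, to exclude fading inhibition.
3. Plot log2(count/starting count) per lot, since pooling conceals disagreement.
4. Report a complex III arrest time only if all lots flatten growth. Continued division under sustained blockade shows that inhibition alone is insufficient.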